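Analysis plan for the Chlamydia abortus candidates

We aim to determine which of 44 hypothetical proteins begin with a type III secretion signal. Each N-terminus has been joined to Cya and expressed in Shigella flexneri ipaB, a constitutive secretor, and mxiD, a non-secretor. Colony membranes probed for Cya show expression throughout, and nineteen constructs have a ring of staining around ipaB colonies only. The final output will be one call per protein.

The nineteen count as positive. Because plates miss many secreted fusions, all others will be retested in exponential liquid cultures of both strains. We will immunoblot pellets and 25-fold concentrated supernatants, requiring cAMP receptor protein retention and IpaD release by ipaB. Unsaturated supernatant (S) and pellet (P) intensities give the secreted fraction, (S/c)/(S/c + P), where c is the supernatant-to-pellet ratio of culture volumes loaded. Lacking a validated cutoff, we will compare known positive and negative fusions. Clear ipaB-only release counts as positive, while absence, or a trace despite very high expression, counts as negative. Anything else stays unresolved.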